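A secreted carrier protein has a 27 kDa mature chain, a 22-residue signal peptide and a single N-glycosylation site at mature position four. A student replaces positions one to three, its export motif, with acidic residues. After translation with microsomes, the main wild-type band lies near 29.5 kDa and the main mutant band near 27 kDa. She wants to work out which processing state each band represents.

The usual reading counts every intact sequon as occupied, yet preceding acidic residues can block glycosylation without affecting cleavage, where a functional export motif permits it.

Approximately, apparent kDa = 27 + 2.5 × glycans + 0.11 × retained signal residues + charge effect.

Thus 29.5 could be precursor or glycoprotein. Proteinase K removes untranslocated precursor. Comparing each construct with its own asparagine-to-glutamine version cancels charge, isolating the glycan term. A protected mutant matching both versions, below wild type, is therefore cleaved and unglycosylated. Because mutants and laboratories disagree, verify that Endo H lowers wild type alone.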